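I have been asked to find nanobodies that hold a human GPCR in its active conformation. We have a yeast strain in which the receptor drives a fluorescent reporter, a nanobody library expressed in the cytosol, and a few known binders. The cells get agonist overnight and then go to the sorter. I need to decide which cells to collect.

First I will measure whether known binders brighten or dim cells against an irrelevant nanobody, at zero and maximal agonist, and gate accordingly. They occupy the G protein pocket, so collecting dim cells is tempting, but that could discard the best ones. Human receptors often reach the yeast surface poorly, and a stabilizer can apparently chaperone enough extra receptor there to outweigh the competition. Agonist-driven output can rise twofold to more than tenfold with basal signal unchanged. Other pairs inhibit, and evidence for enhancement is narrow, so my own controls must decide.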